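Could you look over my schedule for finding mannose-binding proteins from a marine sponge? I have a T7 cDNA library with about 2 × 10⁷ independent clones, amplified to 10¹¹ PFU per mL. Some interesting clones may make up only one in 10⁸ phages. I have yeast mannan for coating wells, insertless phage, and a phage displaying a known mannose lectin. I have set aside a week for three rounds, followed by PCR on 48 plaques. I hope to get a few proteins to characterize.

Make room for eight rounds, since this matters more than any other change. Net enrichment on glycan-coated wells can be just 10- to 15-fold per round, possibly because binding is weak and recombinants grow slowly. After three rounds, your rare clones would be at one in 30,000 or less, and 48 plaques would almost certainly miss them.

1. Calculate the rounds as n = log(target odds/starting odds)/log(E). Odds are f/(1−f) for clone fraction f, and E is enrichment per round, including amplification. Going from 10⁻⁸ to 10% takes six or seven rounds at the rate above.

2. Calibrate E, because that estimate has a narrow basis and mannan may differ. Dilute your lectin phage into insertless phage at 10⁻⁴, 10⁻⁶, and 10⁻⁸. Pan these separately from the library, follow them by plaque PCR, and recalculate n.

3. Start with about 3,000 copies per library clone. For you, that is 6 × 10¹⁰ PFU, or 0.6 mL divided among wells.

4. Block with 3% BSA or 5% skim milk, switching every two rounds to discourage blocker binders.

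5. Bind overnight at 4°C in the first round and for two hours at 37°C afterward. Wash six times with Tween-containing buffer and three times without Tween.

6. Elute for one hour at 37°C with competing sugar, trying 100 mM mannose first. Titer a small aliquot, amplify the remainder, and archive every round.

7. Watch for recurring insert sizes and confirm them by sequencing. Neither flat titers nor an early lack of repeats establishes failure.

8. Test purified proteins in a multivalent assay, such as a glycan array. Mannose elution does not prove mannose specificity, and some enriched clones may not bind.

You may finish with only a handful of sequences, and extra rounds will not recover a clone that competitors outpace. Shorten the schedule if your measured E supports it.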